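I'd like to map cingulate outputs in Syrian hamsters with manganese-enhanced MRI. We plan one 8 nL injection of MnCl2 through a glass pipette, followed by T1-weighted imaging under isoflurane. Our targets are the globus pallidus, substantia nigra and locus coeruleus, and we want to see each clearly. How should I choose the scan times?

Your tracer is delivered once, into a system that keeps moving it. Such disturbances can pass before anyone measures them. During simulated digestion of some oily medicines, aqueous drug plunges within minutes and partly recovers, possibly because solubilising capacity is briefly exceeded, so a final sample understates the fall.

Your brainstem signal could be similarly short-lived, making a real projection seem negligible.

Don't schedule by distance. In mice, the faraway locus coeruleus enhances by six hours and weakens by 24, probably as the injected cortex empties. The closer pallidum and nigra keep rising, possibly through relays. Hamsters need checking, so image a few beforehand and at 0.5, 2.5, 6 and 24 hours, then retain each target's best time.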